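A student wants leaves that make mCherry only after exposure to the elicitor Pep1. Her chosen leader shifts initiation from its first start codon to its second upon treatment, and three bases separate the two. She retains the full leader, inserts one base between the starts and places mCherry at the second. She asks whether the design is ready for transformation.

Some scanning ribosomes miss a first start even at rest.

1. Will her frameshift prevent background?

It probably will not, because those ribosomes still reach mCherry.

2. What should she add?

She needs both a strong first-start context (adenine-rich, with a purine at −3) and about 15 spacer nucleotides, giving an out-of-frame gap of 19. Either alone can leak.

3. Will induction survive?

It can, even without native downstream sequence. Evidence is limited to one leader, so she should immunoblot mock-treated and elicited leaves.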